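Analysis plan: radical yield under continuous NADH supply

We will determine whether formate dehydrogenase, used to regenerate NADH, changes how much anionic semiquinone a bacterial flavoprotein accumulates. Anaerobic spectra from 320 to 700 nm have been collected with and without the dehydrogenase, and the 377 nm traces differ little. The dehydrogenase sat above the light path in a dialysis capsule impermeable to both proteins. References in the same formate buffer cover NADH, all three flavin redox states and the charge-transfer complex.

Use ordinary spectral fitting with the existing references. At each time, solve A(λ) = path length × Σεᵢ(λ)cᵢ for nonnegative concentrations, inspect the residuals, and compare semiquinone yields. Fitting separates the NADH and hydroquinone changes that can offset a rise at 377 nm.

Free-protein references can undercount a radical when another protein binds the flavoprotein and lowers its semiquinone absorbance. That requires contact, which the capsule prevents. The flavoprotein is therefore free in both conditions, its references apply, and no binding control or independent radical count is needed.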